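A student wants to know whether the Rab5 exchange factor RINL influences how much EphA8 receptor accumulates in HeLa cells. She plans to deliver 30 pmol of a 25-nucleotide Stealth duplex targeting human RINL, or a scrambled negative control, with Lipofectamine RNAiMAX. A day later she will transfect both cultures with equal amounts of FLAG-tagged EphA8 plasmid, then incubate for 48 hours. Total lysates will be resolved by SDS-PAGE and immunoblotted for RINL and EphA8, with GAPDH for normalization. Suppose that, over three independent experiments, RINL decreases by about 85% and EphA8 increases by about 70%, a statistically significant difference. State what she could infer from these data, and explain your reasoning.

The EphA8 band reports how much receptor is present in the whole culture at harvest, relative to GAPDH. That amount depends on plasmid delivery, synthesis and removal. Because total lysate is used, movement of receptor between the surface and endosomes would not by itself change the signal. If RINL had no influence, the two cultures should give similar bands unless something else differed consistently between them.

One candidate is plasmid delivery, which GAPDH cannot report because it comes from transfected and untransfected cells alike. To explain the result, however, the RINL duplex would have to improve uptake or expression about 1.7-fold across independent experiments. Both cultures receive the same lipid, a duplex and equal DNA on the same schedule, so ordinary transfection variation should mostly add scatter without repeatedly favoring one arm.

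Another candidate is silencing of an unintended transcript, which a scrambled sequence cannot exclude. That transcript would have to be suppressed enough to raise EphA8 substantially. Stealth modification limits sense-strand activity and innate immune stimulation, although guide-strand effects remain possible. Against this, the intended target is demonstrably down by 85%, and losing a Rab5 activator offers a direct route to slower endosomal delivery of a receptor for degradation. The on-target explanation is therefore likelier, and a second duplex or an siRNA-resistant RINL rescue would strengthen it.

She could reasonably infer that depleting RINL raises the steady-state level of transfected EphA8 by about 70%, supporting the view that endogenous RINL limits EphA8 accumulation in HeLa cells. This is consistent with RINL promoting receptor degradation through Rab5-dependent trafficking, but the blot measures abundance, so it does not itself establish a change in degradation rate or the involvement of Rab5.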